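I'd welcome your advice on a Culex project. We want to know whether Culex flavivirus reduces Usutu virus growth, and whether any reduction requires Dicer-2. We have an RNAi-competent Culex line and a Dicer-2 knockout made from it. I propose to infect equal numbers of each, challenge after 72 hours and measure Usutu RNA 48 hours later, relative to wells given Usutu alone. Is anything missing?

Your knockout will spend five days with a replicating flavivirus and a disabled antiviral defence. In two RNAi-deficient Aedes lines, C6/36 and Ago2-knockout Aag2, the normally benign Binjari virus reduces viability to below half within about four days. Whether your Culex pairing suffers similarly needs testing. If it does, low Usutu RNA might partly reflect failing cells, which your Usutu-only wells cannot reveal.

Start with stocks free of resident viruses. For each line, set up triplicates with and without Culex flavivirus, and assess them by microscope and MTT at 72 and 120 hours. Express viability as a percentage of that line's uninfected value.

A distinctly larger loss in the knockout, or heavy losses in both, makes the comparison uninterpretable without telling you why Usutu is suppressed. If both stay in similarly good condition, confirm that this also holds with both viruses present, and measure intracellular Culex flavivirus RNA.

With healthy cells and similar loads, run your comparison as proposed. In any other case, take your exclusion estimate from the parental line and state that the requirement for Dicer-2 is unsettled.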